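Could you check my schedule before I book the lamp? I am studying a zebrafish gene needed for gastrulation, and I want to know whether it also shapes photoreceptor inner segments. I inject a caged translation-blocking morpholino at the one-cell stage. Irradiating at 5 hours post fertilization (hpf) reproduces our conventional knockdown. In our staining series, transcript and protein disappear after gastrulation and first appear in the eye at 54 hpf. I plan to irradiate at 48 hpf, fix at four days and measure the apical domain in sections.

Your schedule is reasonable, so book the lamp for 48 hpf.

Uncaging shortly before an event can fail when the cells already contain the target protein. The morpholino only stops new synthesis, and the old supply keeps working until it decays. That is the likely reason why polarity proteins already present in the retina need irradiation at about 30 hpf, nearly a day before photoreceptors differentiate. Your gene, however, is not expressed in the eye until 54 hpf. There is no supply to run down, and the morpholino will be free about six hours before its target appears.

Irradiate with the exposure that worked at 5 hpf. Keep injected, unirradiated siblings in the dark until fixation, since caging can leak over several days. Confirm the knockdown as you normally would, by staining a few embryos once the protein is visible in controls.

At four days, check retinal layering and count photoreceptors to establish that they have differentiated. Then compare the apical domain, as a fraction of cell length, between irradiated fish and their siblings.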